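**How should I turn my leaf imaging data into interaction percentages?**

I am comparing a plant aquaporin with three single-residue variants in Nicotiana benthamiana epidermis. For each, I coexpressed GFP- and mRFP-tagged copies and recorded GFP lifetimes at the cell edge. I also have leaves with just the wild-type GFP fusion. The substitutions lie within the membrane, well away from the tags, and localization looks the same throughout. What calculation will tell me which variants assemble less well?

**Best answer:** Use E = 1 − τDA/τD, multiplied by 100 for a percentage. However, you currently have τD for only one of your four proteins. It must come from the same variant expressed without mRFP, while τDA comes from that variant's coexpressing cells. Both should be amplitude-weighted.

Reusing the wild-type number seems reasonable, but a buried substitution can be accompanied by a change of a few tenths of a nanosecond in GFP's unquenched lifetime, even with normal localization. That rivals many real FRET signals. An upward change would make an assembling variant look defective, and a downward one would exaggerate assembly. I can't tell you how likely this is for aquaporins, since these shifts are poorly understood.

Next session, infiltrate two patches per variant, one with GFP fusion only and one with both fusions. Add a non-interacting membrane pair, hold the settings constant, and inspect the GFP-only values first. If one stands outside replicate scatter, verify the plasmid and take an emission spectrum. Then compare efficiencies at similar, low expression levels.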